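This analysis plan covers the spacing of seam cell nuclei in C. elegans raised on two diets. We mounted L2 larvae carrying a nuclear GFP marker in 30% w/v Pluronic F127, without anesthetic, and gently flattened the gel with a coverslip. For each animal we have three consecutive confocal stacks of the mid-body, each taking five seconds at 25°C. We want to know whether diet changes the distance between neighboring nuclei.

A confocal stack is built one plane at a time, so its distances are trustworthy only if the animal stays put throughout. With adults, this gel alone would not ensure that. They travel around 120 µm in five seconds, and still about 25 µm when lightly compressed over 40 µm spacer beads. Holding them to 1–2 µm takes 30 µm beads, which flatten them to half their diameter or slightly less and are well tolerated briefly.

Our animals are L2 larvae, which the gel holds by itself. The mount is therefore appropriate, and we will analyze the stacks in the ordinary way. Because labs report mixed results with gel mounting, routine quality control will include comparing one nucleus across the three stacks in several animals.

We will segment nuclei in each animal's first stack, convert their centroids to microns, and calculate three-dimensional distances between neighbors. We will then average within each animal and report the difference between diets with a 95% confidence interval, accounting for culture plate.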